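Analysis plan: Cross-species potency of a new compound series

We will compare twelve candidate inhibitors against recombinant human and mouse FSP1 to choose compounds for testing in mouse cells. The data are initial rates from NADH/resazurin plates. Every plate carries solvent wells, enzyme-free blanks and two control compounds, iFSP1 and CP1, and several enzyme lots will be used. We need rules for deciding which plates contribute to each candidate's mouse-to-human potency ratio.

Control limits will be set separately for each enzyme from activity curves. Requiring mouse FSP1 to resist high-dose iFSP1, as it does in cells, would exclude valid plates and could favor those with degraded inhibitor. Purified mouse enzyme should lose about two-thirds of its activity at 30 μM.

Verified lots will first be titrated with both controls across 0.01–100 μM, solubility permitting, under the study's substrate conditions. Blank-subtracted, solvent-normalized rates will be fitted to y = 1/[1 + ([I]/IC50)^h]. The iFSP1 control dose will be √(IC50 human × IC50 mouse). Planning values of 0.33 and 13 μM give about 2 μM, but they rest on one laboratory's work and will be replaced by ours.

CP1 will not be required to inhibit both enzymes equally, since it may be over tenfold more potent against mouse despite similar binding.

Independent reference runs will define the limits, with nonoverlapping iFSP1 ranges required. Ambiguous lots will undergo intact-mass analysis. Only passing plates will enter the potency ratios, and activity in mouse cells will need its own confirmation.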